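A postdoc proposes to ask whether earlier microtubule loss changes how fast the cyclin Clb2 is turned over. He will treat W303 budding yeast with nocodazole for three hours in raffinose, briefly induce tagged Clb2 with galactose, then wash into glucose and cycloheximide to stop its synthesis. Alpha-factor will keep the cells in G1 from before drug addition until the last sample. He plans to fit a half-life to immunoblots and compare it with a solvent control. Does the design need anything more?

Run the experiment as designed, and read the disappearance of Clb2 as protein turnover.

The concern with nocodazole washouts applies to cells arrested in mitosis. There, in W303 given three hours of drug in raffinose/galactose, Clb2 destruction gets under way before foci of the checkpoint protein Mad2 have dispersed in upwards of half the cells that complete it. Since those foci ordinarily mean unattached chromosomes, losing the cyclin cannot certify that such cells have recovered, and Mad2 has to be followed as well.

His cells stay in G1 throughout. They have not replicated their chromosomes or built a mitotic spindle, and they have no mitotic arrest to leave. APC/C, the enzyme that targets Clb2 for destruction, is already active at this stage. His conclusion also concerns only the lifetime of the protein, which the chase measures directly, so a Mad2 reporter would have no bearing on it.

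Clb2 is short-lived in G1, so he should space the early samples closely, normalize the bands to a loading control and fit the two half-lives.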